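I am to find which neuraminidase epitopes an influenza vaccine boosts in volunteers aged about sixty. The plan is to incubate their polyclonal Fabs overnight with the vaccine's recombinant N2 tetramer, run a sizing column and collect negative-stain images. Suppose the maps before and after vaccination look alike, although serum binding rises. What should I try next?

More particles would be the easy answer, but I can only image what stays assembled through purification. Preparations tend to shed their loosest members while the sturdy remainder looks perfectly healthy. The bacterial enzyme formate hydrogenlyase, purified without oxygen but with hydrogen present, keeps its hydrogenase activity while losing nearly all of one subunit, possibly because hydrogen weakens the contact.

My loosest members could be antibodies raised decades ago against another N2. Multivalent binding might suffice to recall their memory cells, and two-armed IgG might register in serum, while single Fabs slip off on the column. I would then mistake a real boost for none. Extra Fab or longer incubation cannot prevent loss after separation.

With hemagglutinin, limited evidence shows that recalled Fabs missing from the vaccine antigen can appear on an older strain. For neuraminidase that is only my suspicion, so I will test it. I will express N2 from these volunteers' childhood and middle years, and map both bleeds on each antigen separately, alongside the vaccine N2, with equal delays before staining. A hidden boost should appear or grow after vaccination on an older antigen. I will check any such site by competition assays on the paired sera.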